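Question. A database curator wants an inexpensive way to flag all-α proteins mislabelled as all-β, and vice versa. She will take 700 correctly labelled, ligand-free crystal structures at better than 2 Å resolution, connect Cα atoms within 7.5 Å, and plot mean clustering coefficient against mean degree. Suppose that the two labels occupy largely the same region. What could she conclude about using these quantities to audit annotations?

Model answer. The quantities describe a network built with one threshold, so the plot tests the quantities and that threshold together. A negative result from such a test cannot say which is responsible. An inclusive definition of contact may erase a difference before anything is averaged.

Here the definition is 7.5 Å, which probably closes triangles in sheets as readily as it needs to for them to resemble helices. The plot will understate what the averages can do. Blaming their disregard of sequence separation would cost her a cheap audit.

She may conclude only that the classes overlap at 7.5 Å. The cutoff is the main cause, since those same averages distinguish the classes near 5.5 Å. She cannot simply go as tight as possible, because at 5.0 Å clustering nearly vanishes and the classes exchange positions. She should rebuild the networks from 5.0 to 8.5 Å, sampling closely between 5 and 6 Å and retaining chain neighbours. She should then choose a cutoff by logistic regression on training structures, and measure each class's error rate on held-out families before flagging any entries.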